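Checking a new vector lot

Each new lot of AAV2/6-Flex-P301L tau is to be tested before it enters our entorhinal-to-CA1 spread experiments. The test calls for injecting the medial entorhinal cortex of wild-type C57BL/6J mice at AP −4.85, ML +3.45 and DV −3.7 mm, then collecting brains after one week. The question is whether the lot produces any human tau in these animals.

In Wfs1-Cre mice, DV −3.7 sends tau to the dentate gyrus, so CA1 studies use −3.3. These animals have no Cre, and a sound lot should give no detectable tau to send anywhere.

1. Inject at the listed coordinates, because testing for leak does not depend on favoring CA1.
2. Stain the injection site with HT7 at one week, because vector exposure is greatest there.
3. Include a known positive section, so that a blank result is meaningful.
4. Pass the lot on this check if the control stains and the injected tissue does not.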